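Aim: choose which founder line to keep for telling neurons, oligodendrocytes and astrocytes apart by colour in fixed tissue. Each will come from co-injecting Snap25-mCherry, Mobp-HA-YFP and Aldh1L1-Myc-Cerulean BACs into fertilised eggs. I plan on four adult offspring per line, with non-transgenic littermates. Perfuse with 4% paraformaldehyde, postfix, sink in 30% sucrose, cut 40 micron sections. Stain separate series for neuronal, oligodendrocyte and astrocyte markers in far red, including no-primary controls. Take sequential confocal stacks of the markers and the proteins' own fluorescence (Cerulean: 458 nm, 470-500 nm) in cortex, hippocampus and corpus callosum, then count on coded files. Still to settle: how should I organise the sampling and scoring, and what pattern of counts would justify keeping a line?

Antibodies may fade towards the middle of a 40 micron section while native fluorescence persists, making correct cells look marker-negative. Check staining against depth and count only where it is even, perhaps the outer 10 microns.

Cerulean is the likeliest reporter to approach background, but your littermates measure that directly. YFP emits almost nothing below 500 nm, so bleed-through should be negligible.

Crowding matters more: somata are roughly 10 microns across against optical sections of 1 to 2, so score cell bodies through the stack to avoid counting adjacent processes as double labelling.

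The plan should work. Use NeuN, CC1 or ASPA, and Sox9 or S100β, since GFAP misses many cortical astrocytes. Sample systematically from a random start in three or four matched sections, aiming for 100 to 200 cells per type, region and animal, excluding callosal neurons. Fix thresholds from the controls, then score coverage (marker-positive cells with the right colour), specificity (coloured cells with the right marker) and multicoloured cells. As working cutoffs, keep a line with at least 90 to 95% specificity, 80% coverage and under 2 to 5% multicoloured cells, with all three colours inherited together in all four animals. Rank lines by their weakest reporter.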